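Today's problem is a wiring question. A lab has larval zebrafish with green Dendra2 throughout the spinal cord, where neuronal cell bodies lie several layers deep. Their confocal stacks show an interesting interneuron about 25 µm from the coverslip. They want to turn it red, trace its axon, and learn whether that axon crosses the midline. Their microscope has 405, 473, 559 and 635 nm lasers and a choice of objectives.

You can only assign a red axon to this neuron if no other neuron is red. Violet light at 405 nm converts Dendra2 throughout its cone, even when dim, so you could end up tracing the axon of the cell underneath.

Use primed conversion. Blue light puts Dendra2 into a state lasting milliseconds, and red light finishes the job. With a high numerical aperture, conversion stays within roughly 4–8 µm in depth, and you need no beam-separating optics.

So choose an NA 1.30 objective. Measure 2–4 µW of 473 nm light at the sample, and about 500 times more, 1–2 mW, at 635 nm. Run both together at about 2 µs per pixel over a 4–5 µm circle inside the soma, for several seconds to a minute. Check with 559 nm excitation. If the cell is faint, scan longer, because extra blue bleaches it.

That depth range comes from gels, so confirm one red soma in side views of a z-stack. Then allow 2–4 hours for the axon to fill, and trace it.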